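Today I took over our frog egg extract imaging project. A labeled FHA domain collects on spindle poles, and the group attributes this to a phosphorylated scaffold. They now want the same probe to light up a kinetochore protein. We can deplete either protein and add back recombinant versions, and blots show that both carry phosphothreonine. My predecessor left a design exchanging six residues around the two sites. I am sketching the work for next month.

The design assumes that those six residues determine the destination. But the scaffold could grip another part of the probe, or supply most of the phosphothreonine within reach. Either way, I might make the exchange and still see bright poles and empty kinetochores.

First I will add back an alanine version of each phosphosite and measure recruitment against a normal add-back. Spindles must look normal under our conditions, or lost signal means little. I should not expect silencing the scaffold site to uncover kinetochore binding.

Next I will compare several FHA domains that favor different peptides. If they all follow the scaffold, I will suspect that its site is plentiful, exposed, or slowly dephosphorylated. I will also run the inherited swap as a test of the motif's contribution, blotting both chimeras for phosphorylation.

Most of the month should go to contacts outside that motif. I will model the probe with each whole phosphorylated protein and inspect the interfaces and predicted aligned errors. Both may dock plausibly, so I want something only the scaffold touches, even far from the probe's usual binding loops.

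If I find it, I need four reactions: unchanged partners, altered scaffold, altered probe, and both altered. A related FHA domain that ignores poles could supply replacement loop residues. Dimming from either change, and more from both, would support the contact. I must match probe concentrations, confirm equal phosphorylation, and search for bright clumps, because aggregation can resemble lost binding.

Only then will I try moving that surface with the motif, or screening other domains, in extract lacking the scaffold site. Kinetochore signal must require the kinase and the new threonine, and I will retest it with normal scaffold restored.

I cannot promise a switch. The supporting evidence is thin and bacterial, and neither retargeting route has been demonstrated.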